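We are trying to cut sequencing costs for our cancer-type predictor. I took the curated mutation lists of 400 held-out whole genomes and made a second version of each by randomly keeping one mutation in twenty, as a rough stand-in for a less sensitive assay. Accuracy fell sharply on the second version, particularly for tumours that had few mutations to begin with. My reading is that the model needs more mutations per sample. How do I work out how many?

Your reading fits the design, and an ordinary downsampling curve will answer the question. A sharp fall can have another cause when a classifier meets raw calls from an unfamiliar pipeline, where one recurring false substitution may swamp the real signal. Your reduced lists, however, are random subsets of curated ones. Nothing false was added and no class was favoured, so there is no new artefact to hunt for.

Keep the model fixed and thin each list to several fractions, such as 50%, 20%, 10% and 5%. Repeat each draw about twenty times and average the accuracy. Plot it against the number of mutations retained, separately for each tumour type, and obtain confidence intervals by resampling tumours. Decide what accuracy you need before looking, then choose the smallest count whose lower confidence limit meets it.

Treat that count as a planning estimate. Real shallow sequencing preferentially loses mutations at low allele fractions and can introduce calling errors, so validate the chosen depth by downsampling reads and calling them again.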